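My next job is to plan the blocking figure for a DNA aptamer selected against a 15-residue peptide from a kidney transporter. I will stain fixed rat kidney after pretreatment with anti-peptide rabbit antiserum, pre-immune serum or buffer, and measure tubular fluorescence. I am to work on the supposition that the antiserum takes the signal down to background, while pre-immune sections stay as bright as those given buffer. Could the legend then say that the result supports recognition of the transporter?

I should think about when this control misleads. The trouble comes when staining survives and someone concludes that the aptamer is off target. Polyclonal antibodies can leave an aptamer's site open even on a peptide this short, and a real binder can escape blocking, as happens with a PTEN peptide in fixed mouse cerebellum. Faced with surviving signal, I would keep the aptamer and ask whether it binds antibody-captured peptide.

Here, though, the signal is taken to disappear. Nothing escapes, so that bead experiment would have nothing to explain. The bright pre-immune sections also tell me that serum alone does not suppress staining. The ordinary reading applies, and I can set up the figure as usual.

1. I will cut adjacent sections from each kidney and distribute them among the three pretreatments, keeping fixation and permeabilisation identical.
2. I will apply immune and pre-immune serum at the same dilution, for the same time and at the same temperature.
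3. I will stain all groups together with one aptamer preparation and wash them alike. An extra section per pretreatment will receive no aptamer, to give me the background.
4. I will choose an exposure that does not saturate the buffer sections and use it throughout.
5. I will outline comparable tubules on a counterstain, without knowing the treatment, and subtract background from their mean fluorescence.
6. For each animal, I will divide the corrected antiserum signal by the corrected pre-immune signal, and show those ratios beside matched images of all three conditions.

The legend claims support for recognition, which is what this comparison can provide. A claim that the aptamer binds nothing else would call for stronger evidence, such as knockout kidney.

I will go ahead with the standard block. Given the supposed result, I will write that loss of staining with immune serum, but not pre-immune serum, supports recognition of the transporter.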